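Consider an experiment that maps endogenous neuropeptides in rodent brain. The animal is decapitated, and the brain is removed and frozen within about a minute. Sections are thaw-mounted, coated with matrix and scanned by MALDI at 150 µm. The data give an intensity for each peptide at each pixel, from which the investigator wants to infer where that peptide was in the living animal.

Nothing here permanently inactivates the peptidases before sections thaw. In a simple model, surviving peptide equals the original amount times exp(−kt), where k is the local cleavage rate constant and t is the time enzymes are active. Quick freezing shortens t, but section preparation probably extends it again, and regional differences in k distort the map. The remedy is to drive k to zero. Heat-stabilize the fresh brain at 95 °C, starting within a minute of decapitation, heat it through, and freeze afterwards. Many intact signals increase roughly two- to sixfold, with deformation minor enough for 150 µm imaging.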